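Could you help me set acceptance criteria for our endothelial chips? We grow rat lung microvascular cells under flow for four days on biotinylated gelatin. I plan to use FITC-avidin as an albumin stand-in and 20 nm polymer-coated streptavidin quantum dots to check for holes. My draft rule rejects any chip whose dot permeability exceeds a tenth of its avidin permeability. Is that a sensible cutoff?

Your hole detector is a polymer-coated streptavidin dot, and those appear to go through the cells themselves. A healthy chip could give a dot value about four times its avidin value, so your rule might reject everything. Bigger means slower only when both probes face the same pathway.

Use phycoerythrin-NeutrAvidin as your large junctional probe instead. Expect very roughly a third of the avidin permeability, and set the cutoff from your own healthy cultures.

First verify linear fluorescence and excess biotin capacity in empty chips. Run each probe at 0.1 µM in 1% albumin, note the luminal intensity, and rinse and image every two minutes for twenty minutes. Divide the deposit's slope by that luminal intensity, then multiply by the channel's volume-to-area ratio.

On a spare chip, finish with 10 nM platelet-activating factor and compare deposits with cell outlines. Proteins should mark junctions, while dots should cover cell bodies and spare nuclei. Trapped intracellular dots would look similar, so lift the cells before claiming passage. Support for this behavior is narrow, which makes checking your own dots worthwhile.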